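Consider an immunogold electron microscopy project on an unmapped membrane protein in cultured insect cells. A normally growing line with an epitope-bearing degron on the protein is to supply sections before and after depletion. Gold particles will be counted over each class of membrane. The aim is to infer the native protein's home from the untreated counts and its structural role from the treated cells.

The usual calculation divides each compartment's background-corrected gold count by the total and calls the largest share home. Its flaw is that gold reports where the fusion is.

For compartment i at stage s, write expected count = labeling efficiency × sampled fusion amount × f(i,s), where f is the fusion's fractional distribution. Then write f(i,s) = n(i,s) + d(i,s), the native distribution plus any displacement in that line. More counting sharpens f but cannot separate n from d.

Nor does normal growth make d zero. One putative Toxoplasma transporter appears displaced in healthy cells when a degron occupies a terminus that tolerates small tags. The cause and generality are unknown, so insect cells need checking.

Therefore, label a small-epitope knock-in beside the untreated degron line, marking the expected destination and searching for sparse signal. At matched stages, subtracting their distributions cancels n and leaves the difference in displacement. Any shared artefact cancels too and stays hidden.

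If the distributions differ, provisionally assign location from the small epitope. Use the degron for structural effects after degron-free rescue and an independent knockdown confirm them.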